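Does a nerve that looks whole still have its connections? In ageing mutant fruit flies that fly badly, branches on the flight muscles often keep their length, or grow, while their synapses decay. The routine stain colours nerve membrane either way. Any test that shows only that something is there can miss its decline.

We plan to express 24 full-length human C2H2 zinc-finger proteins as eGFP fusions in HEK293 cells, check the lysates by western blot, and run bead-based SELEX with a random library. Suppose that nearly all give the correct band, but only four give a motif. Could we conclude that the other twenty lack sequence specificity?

That conclusion would take presence as proof of working order, and presence often survives the loss of a harder function. The band corresponds to the stained branch, and DNA selection to the synapse. Trusting it, we would probably dismiss real binders.

Four is about what lysate ordinarily yields. Wheat germ extract succeeds for roughly half of these proteins, for unknown reasons, and failed preparations blot as cleanly as successful ones. In flies a better stain exposes the trouble, whereas here only selection does, and the remedy is a different source.

1. Reclone the twenty into an SP6 wheat germ vector with N-terminal eGFP.
2. Express them by coupled transcription-translation, allowing 5 µL per selection per cycle.
3. Include known binders, and score reproducible motif enrichment.
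4. Record remaining negatives as "no motif obtained".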